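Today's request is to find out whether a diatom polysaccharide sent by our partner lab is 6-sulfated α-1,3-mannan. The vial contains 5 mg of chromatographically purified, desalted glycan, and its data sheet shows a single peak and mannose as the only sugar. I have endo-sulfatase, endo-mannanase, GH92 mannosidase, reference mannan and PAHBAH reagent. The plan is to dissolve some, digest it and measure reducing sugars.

Is there any reason to distrust a direct digest? These enzymes can fail on culture medium that has only been concentrated and desalted, apparently because other exuded polymers come along. That material needs anion exchange before a negative means anything. This vial, however, holds a glycan that is already purified, with no sign of other sugars. Another column would only cost me sample, so I will follow the plan.

I will dissolve it in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts, and add each enzyme at 0.05 mg/mL. Alongside it I will run a heat-inactivated control and a dilution series of digested reference mannan. PAHBAH suits the job because it responds to mannose-6-sulfate, the main product, so no additional sulfatase is needed.

After subtracting the control, a response comparable to the same mass of reference will support the identification. If the reference digests and the sample does not, I will report that this mannan was not detected, noting that the material could be a mannan of different structure.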